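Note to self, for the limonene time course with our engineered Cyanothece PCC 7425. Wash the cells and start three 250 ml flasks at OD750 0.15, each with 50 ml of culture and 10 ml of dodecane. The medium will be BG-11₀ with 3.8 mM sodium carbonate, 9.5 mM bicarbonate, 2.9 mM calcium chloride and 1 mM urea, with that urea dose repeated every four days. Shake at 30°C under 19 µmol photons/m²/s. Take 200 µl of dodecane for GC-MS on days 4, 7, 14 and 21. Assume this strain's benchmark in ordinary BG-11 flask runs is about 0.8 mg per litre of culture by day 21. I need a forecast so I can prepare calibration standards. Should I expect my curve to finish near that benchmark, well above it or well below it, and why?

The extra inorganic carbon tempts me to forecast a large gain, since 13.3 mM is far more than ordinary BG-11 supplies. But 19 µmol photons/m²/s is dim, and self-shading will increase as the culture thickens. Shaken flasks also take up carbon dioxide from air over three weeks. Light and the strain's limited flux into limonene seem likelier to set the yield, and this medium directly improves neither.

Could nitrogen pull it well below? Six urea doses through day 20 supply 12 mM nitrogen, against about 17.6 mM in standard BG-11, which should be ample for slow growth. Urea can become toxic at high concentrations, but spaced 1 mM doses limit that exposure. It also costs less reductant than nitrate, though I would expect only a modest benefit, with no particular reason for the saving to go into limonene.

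That leaves the dodecane, which meets freshly washed, dilute cells from the first hour. Its reputation as a harmless trap would carry over from ordinary BG-11 only if tolerance is the same on urea as on nitrate, and I have not tested that.

Nothing in the recipe suggests otherwise, and my nutrient budget alone would put me near the benchmark. The exception rests on limited experimental data for this strain and could not have been reasoned out. An overlay that barely affects it on nitrate inhibits dilute cultures on urea, reducing both growth and limonene. Waiting about 72 hours lessens the harm, although the yield still reaches only about half that on nitrate.

As written, I therefore expect to finish well below the benchmark, probably under 0.4 mg per litre. From 50 ml of culture that is less than 20 µg, or under about 2 µg/ml in 10 ml of dodecane, with early samples lower still. I will prepare standards at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 2.5 and 5 µg/ml. I will also add the overlay at 72 hours in my main flasks, keeping three with immediate addition to measure how much the timing changes total limonene.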